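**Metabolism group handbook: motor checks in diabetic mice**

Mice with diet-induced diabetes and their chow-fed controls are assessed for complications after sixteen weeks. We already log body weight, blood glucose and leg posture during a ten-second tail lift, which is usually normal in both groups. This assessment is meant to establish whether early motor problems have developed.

1. Film six continuous minutes of tail suspension, with approval covering these heavier animals, and stop for distress. Subtle neuropathy can leave the legs spread for the first couple of minutes, so ten seconds may miss it.
2. Measure the angle between the hindlimbs, blinded, at 1–2 and 4–5 minutes, because closure can be gradual.
3. Compare late angles with controls, which should mostly remain wide.
4. Plot each minute and check nerve conduction, because these timings are unvalidated in diabetes and weight may affect posture.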